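An enzymologist would assume that matched solvent controls take care of DMSO. I read that they can't when the readout depends on a dye sitting inside a molecular cage. DMSO binds the cage poorly but wins by numbers, leaving little signal to measure.

Likewise, neuronal vesicles short of chloride can stop acidifying early, probably because of the concentrated buffer they swallow from the bath. With less buffer they get there, slowly. Both times, something plentiful gets inside the object being watched.

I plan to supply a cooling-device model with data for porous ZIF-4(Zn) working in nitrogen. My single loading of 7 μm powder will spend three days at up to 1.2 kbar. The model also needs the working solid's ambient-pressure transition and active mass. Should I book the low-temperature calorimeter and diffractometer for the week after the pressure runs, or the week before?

My medium also has both abundance and access, which let weak interactions dominate. Nitrogen is the solvent or buffer, and the pores are the cage or vesicle. Early measurements would overstate the working mass, and hence the cooling.

What my reading couldn't predict is that the change outlasts venting. Hours of nitrogen, well below published collapse thresholds, raise the transition by tens of kelvin, probably through trapped gas, and can inactivate over half the powder, largely as a dense polymorph.

I'll book the week after, since I will have a new material. I'll scan widely around 190 K, quantify phases above and below the peak, and only then normalise the pressure data.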